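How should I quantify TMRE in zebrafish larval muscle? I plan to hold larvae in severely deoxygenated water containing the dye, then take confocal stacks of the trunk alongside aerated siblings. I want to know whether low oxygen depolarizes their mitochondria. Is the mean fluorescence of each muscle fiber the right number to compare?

Check for stained puncta first. Severe hypoxia produces them in C. elegans, where nearly all those in muscle coincide with mitochondrial protein aggregates. Your fish may or may not form them. Whether their dye reflects potential is unknown, so either keeping or deleting them could mislead.

Count them blind. If they are rare throughout, use your mean. Otherwise, compare groups with and without them, and report both. If the conclusion changes, give hypoxic larvae FCCP and confirm that ordinary staining collapses. Persisting puncta support exclusion. Vanishing puncta may be real signal, so in that case report the change as unresolved.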